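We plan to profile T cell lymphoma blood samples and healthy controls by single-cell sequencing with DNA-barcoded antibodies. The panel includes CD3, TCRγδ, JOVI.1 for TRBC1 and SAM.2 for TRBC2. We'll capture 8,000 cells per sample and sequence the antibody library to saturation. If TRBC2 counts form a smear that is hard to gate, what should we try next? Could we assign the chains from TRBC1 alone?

Shallow sequencing is everyone's first thought, but more reads won't help a saturated library. The difficulty lies in turning overlapping signals into yes-or-no calls. Poorly tagged cells get filed with those that have no target, and assigning them by elimination merely reverses the confusion. Gating your smear could understate TRBC2, whereas relying on TRBC1 could label a tumour with neither surface chain as TRBC2+.

In flow cytometry, anti-TRBC2 reagents differ, and indirectly stained SAM.2 can miss positives. Laboratories vary in what they find, and I can only suspect the same of a barcoded version, so compare clones on your platform.

Pair JOVI.1 with SAM.2, JX1.1 or KFNM in separate aliquots from several healthy donors. Among αβ T cells, a good pairing should produce two distinct clusters, few double negatives, and a TRBC2+ percentage within a few points of the TRBC1-negative one. Don't force agreement by counting only single positives. Reserve inference from TRBC1 for healthy controls with two clean peaks. For the patients, use whichever pair passes, keep all αβ T cells in the denominator, and report double negatives separately.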